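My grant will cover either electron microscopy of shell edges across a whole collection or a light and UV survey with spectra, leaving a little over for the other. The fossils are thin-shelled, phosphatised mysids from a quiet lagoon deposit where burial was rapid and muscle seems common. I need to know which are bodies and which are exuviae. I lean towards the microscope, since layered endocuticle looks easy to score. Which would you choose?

A quick tally of layered shells could list exuviae as bodies. In thin-shelled fossil prawns, moults can preserve endocuticle lamination right through the fine inner laminae. That comes from qualitative evidence in adults of one freshwater species and may not extend to lagoonal mysids, but you would be staking your grant on a feature that both groups might share.

The light and UV survey is the better purchase. Its accuracy is unproven, but it gives you a practical way to sort.

1. Verify your impression that muscle is routinely preserved in the same beds. If it isn't, emptiness is no sign of moulting.

2. Look for muscle in every mysid, using visible light and 365 nm UV. Expect cuticle to fluoresce as well.

3. To tell them apart, measure emission from spots of around 1 mm² under the 365 nm source, through a 410 nm long-pass filter at the detector. Set each spectrum's maximum to one and compare it with known muscle and cuticle from your site. Phosphatised muscle can have an extra broad band spanning 500–700 nm.

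4. Let an absent carapace support moulting only in articulated specimens from the quiet, rapidly covered layers. Bodies lying exposed can lose it, and exuviae can hold on to it.

5. Record body muscle as a carcass and bare cuticle as a probable moult, since muscle doesn't always survive or mineralise. Anything doubtful, or supported by layering alone, stays indeterminate.

The leftover money can test layering. Pick three to five muscle-bearing bodies and the same number of clear exuviae, alike in size and from the same beds. Take electron micrographs of existing breaks at equivalent positions and score the inner laminae blind. Consistent absence in exuviae alone would make layering supporting evidence, to be confirmed on additional specimens or flat sections. Any other pattern, or a failure to identify the groups independently, leaves it unusable for sorting.

Put the main budget into the survey.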